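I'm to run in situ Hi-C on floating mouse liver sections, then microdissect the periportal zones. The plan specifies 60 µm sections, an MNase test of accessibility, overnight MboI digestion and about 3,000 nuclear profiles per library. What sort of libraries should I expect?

Low input is the obvious worry, but 3,000 profiles comfortably exceeds the roughly 600 needed.

What bothers me is a reagent having to work inward through a solid. Whatever it fails to reach goes uncounted. Coarse cellulose powder yields too little glucose in acid for what is probably this reason: the acid enters the packed grains slowly.

My grain is a crosslinked slice, and uncut chromatin can't form ligation junctions. I should expect libraries poor in contacts, which I might wrongly blame on microdissection.

In liver, MboI digests poorly above about 10 µm, possibly because it diffuses badly. The smaller MNase digests thicker sections well, so that test can't reassure me. I'll cut at 8–10 µm and get strength from fixation: 1% paraformaldehyde for 4 h at 17°C lets such sections survive an hour in 1.2% SDS at 65°C. Before dissecting, I'll look for a shortened DNA smear after MboI itself.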